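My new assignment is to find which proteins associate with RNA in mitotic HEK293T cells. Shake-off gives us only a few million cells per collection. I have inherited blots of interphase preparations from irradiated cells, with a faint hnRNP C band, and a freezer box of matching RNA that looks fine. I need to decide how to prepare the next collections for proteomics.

Blots like these arise when sparse UV crosslinks drag transcripts into the interphase but leave most bound proteins behind. Longer collecting would be an expensive remedy. I will instead fix with 0.1% formaldehyde for 10 minutes, quench in 125 mM glycine, separate three times, and release proteins with RNase into a final organic phase. That should raise the yield substantially while excluding actin and histone H3. Only a few markers support this, so I will check both, plus a no-RNase control. UV remains my test of whether a candidate binds directly.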